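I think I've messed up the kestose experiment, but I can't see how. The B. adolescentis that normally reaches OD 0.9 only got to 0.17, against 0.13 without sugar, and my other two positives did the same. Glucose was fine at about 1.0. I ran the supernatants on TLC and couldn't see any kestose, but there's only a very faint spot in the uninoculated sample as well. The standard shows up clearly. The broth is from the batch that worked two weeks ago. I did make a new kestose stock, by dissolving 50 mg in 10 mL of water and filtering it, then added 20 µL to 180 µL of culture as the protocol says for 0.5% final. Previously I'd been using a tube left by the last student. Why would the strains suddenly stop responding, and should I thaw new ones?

Your strains are almost certainly fine, so don't thaw new ones. The new stock is ten times too dilute. Dissolving 50 mg in 10 mL gives 5 mg/mL, which is 0.5%, and adding 20 µL to 180 µL takes that down to 0.05%. The protocol needs a 5% stock, which is presumably what the last student left.

That fits everything you saw. Your usual gain over the no-sugar control is about 0.77, so a tenth of the sugar should give roughly 0.08, close to your 0.04. The uninoculated spot is faint because there was little kestose to begin with, and its disappearance from the cultures suggests they ate it.

Make a new stock at 50 mg in 1 mL, or 500 mg in 10 mL, filter-sterilise it and freeze aliquots. Use a small syringe filter for 1 mL so you don't lose much. Repeat with the same 20 µL addition, your glucose and no-sugar controls, and the old tube if any remains. Beforehand, you can spot a tenfold dilution of the new stock beside a 5 mg/mL standard on TLC, where they should match. If growth is still poor with the old tube working, check the powder's identity and purity.

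Do write "50 mg/mL stock" into the protocol, as this is an easy slip to make.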